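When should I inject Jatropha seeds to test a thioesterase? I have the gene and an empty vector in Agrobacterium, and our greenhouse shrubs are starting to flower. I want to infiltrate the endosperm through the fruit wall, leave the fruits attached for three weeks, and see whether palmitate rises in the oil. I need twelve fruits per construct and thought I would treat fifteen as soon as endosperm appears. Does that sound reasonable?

First find out which ages survive three weeks after injection. Starting early puts expression ahead of oil deposition, but it may leave nothing to harvest. In castor, nearly all seeds injected 20–30 days after pollination abort within 20 days. The workable age there is about 40 days, when oil synthesis peaks, and you still lose half or slightly more despite dilute bacteria and a pressure-release hole.

That timing rests on limited evidence, and Jatropha needs its own calendar. Tag flowers at pollination and dissect spare fruits to locate rapid oil filling. Inject small batches before, during and after that stage, then follow them for the entire three weeks, because early counts miss later losses. Take the earliest age that gives enough expressing survivors. Much older seeds have little oil left to make.

Next, divide twelve by the product of the surviving fraction and the fraction of survivors expressing the gene. If those were 0.4 and 0.75, you would inject 40 fruits per construct. Treat empty-vector controls at the same age, and compare abortion as well as palmitate.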